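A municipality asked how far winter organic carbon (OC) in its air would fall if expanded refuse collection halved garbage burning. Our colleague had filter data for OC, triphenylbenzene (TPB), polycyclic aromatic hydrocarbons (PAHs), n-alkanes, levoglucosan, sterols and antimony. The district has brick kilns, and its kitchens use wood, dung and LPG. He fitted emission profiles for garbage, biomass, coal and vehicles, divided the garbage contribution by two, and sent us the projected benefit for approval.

Filter concentrations arise when many plumes mix, with several sources supplying the same compounds. Chemical mass balance expresses this as C_i = Σ_j F_ij S_j, where C is marker concentration, F is the marker-to-OC ratio and S is source OC. PAHs from LPG stoves reached these filters, but his model can only credit them to other sources.

That could substantially inflate the promised benefit. Gas may contribute just 1–2% of OC, yet be so rich in PAHs that omitting it makes garbage burning about half again as large. TPB is a single uncertainty-weighted constraint and cannot prevent the shift. Before approval, he should do the following.

1. Put LPG in the base run, borrowing a natural gas profile if needed. This is the essential repair. Screen other minor sources by their marker shares, F_ij S_j/C_i.
2. Fit TPB alongside PAHs and both odd and even n-alkanes. Read the modified pseudo-inverse normalized matrix to learn which compounds control garbage, watching benzo[ghi]perylene and the C30 and C32 alkanes.
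3. Test whether kilns are collinear with biomass. If they stay excluded, explain that their OC may be unapportioned or credited elsewhere.
4. Remove only gas and compare all contributions. Choose between runs using local fuel use, marker residuals, R² and χ², expecting the last two to move little. Too much predicted TPB is a warning, and less unapportioned OC is no proof of accuracy.
5. Substitute garbage and biomass profiles individually. A smoldering garbage profile can nearly double the estimate. Use stigmastanol to judge whether dung belongs in the biomass profile.
6. Compare logged TPB with logged fine-particle antimony as qualitative support, expecting moderate correlation.

He can then halve the base estimate and its sensitivity bounds for the municipality. The expected inflation is thinly documented and unverified against known contributions, so he must rerun the model instead of discounting his old figure.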